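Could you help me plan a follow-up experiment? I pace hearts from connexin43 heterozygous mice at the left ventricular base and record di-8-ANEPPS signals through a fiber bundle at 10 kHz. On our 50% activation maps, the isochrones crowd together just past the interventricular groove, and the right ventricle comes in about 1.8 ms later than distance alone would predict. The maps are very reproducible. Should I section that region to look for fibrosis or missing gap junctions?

Hold off on sectioning until you know that the lag is electrical. With left-sided pacing, right ventricular signals often jump and then drift upward, probably as the septum activates behind the thin wall. Half of that taller signal is reached about 2 ms after local activation, so all of your 1.8 ms could be spurious. It would also repeat on every beat.

First, pull up minimally filtered traces on both sides of the groove. If the two-phase shape begins where the isochrones crowd, suspect artifact.

Next, time every fiber by its Savitzky–Golay derivative peak, using the narrowest window that keeps the peak stable and on the initial jump. Subtract these times from the 50% times, map the difference and recalculate the lag. Expect about half the bias to survive, so a residual near 1 ms proves little.

Finally, place unipolar electrodes on each side and compare their steepest downstrokes. My estimates have only slender support, and this tests them with your optics. Until then, show both maps and make no conduction claim for the two-phase region.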